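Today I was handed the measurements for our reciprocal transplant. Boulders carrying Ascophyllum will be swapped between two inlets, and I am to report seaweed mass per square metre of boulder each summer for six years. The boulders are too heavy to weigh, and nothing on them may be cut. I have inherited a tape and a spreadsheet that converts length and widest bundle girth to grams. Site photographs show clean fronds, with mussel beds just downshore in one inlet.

Each number in that spreadsheet comes from someone sweeping loose shoots into a bundle and wrapping a tape around it. It stands for mass only while the bundle is all seaweed. The fronds are clean now, but those beds make settlement plausible within six years. Shells would then pad the girth, perhaps in just one inlet, and I would report a false site effect. Nor could I pick them out, since pulling apart shoots tied by byssus threads snaps them.

I need something that will still work in the worst summer, so I will use the base from the start.

1. I will tag each holdfast as one individual and measure length, L, to its longest tip.
2. For plants over 10 cm, I will take circumference, c, around all shoots 2–3 cm above the holdfast, keeping height and tension fixed. I will record fouling without disturbing it.
3. Plants of 2–10 cm need only length, and smaller ones only a count.
4. Away from the experimental boulders, I will measure about 200 plants the same way, then harvest, clean and weigh them.
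5. I will fit ln(mass) = a + b ln(L × c), also trying L × c² and length alone. Small plants get their own ln(L) regression. Before pooling inlets, I will test whether their slopes differ.
6. I will back-transform, multiply by exp(s²/2), where s² is the residual variance, then sum each boulder's plants and divide by its area.

I should expect roughly double the log-scale scatter of the old predictor, so my conclusions will rest on boulder totals. I will repeat some readings and compare my estimates with harvested quadrats nearby.

The inflation and breakage are known from field experience and have not been quantified. If mussels arrive, I can gauge both by measuring spare plants before and after cleaning, and weighing the broken pieces.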